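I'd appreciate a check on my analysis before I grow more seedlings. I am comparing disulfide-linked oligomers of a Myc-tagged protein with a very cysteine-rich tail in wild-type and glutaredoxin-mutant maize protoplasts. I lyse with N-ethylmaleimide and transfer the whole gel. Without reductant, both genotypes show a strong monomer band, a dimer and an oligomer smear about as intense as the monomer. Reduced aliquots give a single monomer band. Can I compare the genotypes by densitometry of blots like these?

The strong monomer band beside the oligomers in your non-reduced lanes is what matters, and it means you can proceed. Very cysteine-rich proteins sometimes run wholly as oligomers in every sample, and then graded partial reduction is needed to uncover differences. Your samples already contain a measurable mixture with room to shift in either direction, so a reductant series is unnecessary.

Keep your present pairing of non-reduced and reduced aliquots. Run the genotypes in adjacent lanes, leaving a reductant-free lane between the two sets, and image within the detector's linear range. Subtract background and calculate oligomer/(monomer + dimer + oligomer) for each non-reduced lane, counting signal in the wells as oligomer. Because reduction collapses everything to one band, that band can estimate total expression when normalized for loading.

Repeat with independent protoplast preparations, keeping the thiol block and heating the same, and compare the fractions with their uncertainty. If they agree, you can report that this assay detected no difference in oligomer fraction. Look at the non-reduced pattern afresh if you change the tag or extraction.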